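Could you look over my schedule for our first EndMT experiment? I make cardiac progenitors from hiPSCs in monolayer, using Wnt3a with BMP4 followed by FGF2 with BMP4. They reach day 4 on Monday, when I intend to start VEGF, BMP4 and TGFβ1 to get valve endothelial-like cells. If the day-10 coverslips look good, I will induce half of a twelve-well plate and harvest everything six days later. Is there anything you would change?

Leave out BMP4 and TGFβ1 on Monday, and specify with VEGF alone. Both can encourage EndMT, which is the likely reason cells made with them may lose endothelial identity even in untreated wells. Good coverslips with scant ACTA2 would give you no warning, and your induction would look misleadingly weak.

Seed 100,000 cells/cm² onto Matrigel in E6 containing 100 ng/mL VEGF-165, adding 10 µM Y27632 for the first day only. Omit FGF2 too, and change the medium every two days. When you divide the plate on day 10, six wells should continue on the full VEGF dose, as lower doses are unproven. The other six get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.

Save day-10 RNA and coverslips to compare with both groups at harvest. Accept the run if untreated cells are still cobblestoned, with PECAM1 and nuclear NFATC1, and show little increase in COL1A1, POSTN, CDH2 or TWIST1. You need this check because support comes from a single line, and labs disagree about how soon cultures drift.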